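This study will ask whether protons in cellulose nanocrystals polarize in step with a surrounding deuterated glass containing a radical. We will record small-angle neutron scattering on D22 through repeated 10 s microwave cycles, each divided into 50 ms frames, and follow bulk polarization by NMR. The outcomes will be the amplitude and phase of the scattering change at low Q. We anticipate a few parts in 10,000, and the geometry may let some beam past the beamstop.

The primary analysis will use the difference between the sample's oscillation and that of an identically cycled blank. Subtracting the cycle mean alone is insufficient, because under these conditions the crossed-wire detector can add a frame-locked modulation approaching one part in a thousand in leaked spots. Summing cycles preserves it. Its spread along the wires is the likely source of a low-Q background that can rival our signal.

1. We will position the beamstop for minimal leakage. No spot will serve as a transmission monitor until its modulation has been compared with the change expected from NMR, since normalization would transfer any artefact to every Q. The guide ΔT/T ≈ 0.1ΔP applies to 3 mm of 94% deuterated material.
2. The blank will be the matched glass without cellulose, measured with the same microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics. We will verify that it reproduces the spot modulation. A dilute suspension is the fallback, at the cost of some signal.
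3. After placing both datasets on a common scale, we will compute Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, the departure of frame k from the cycle mean.
4. We will evaluate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M) over the M = 200 frames.
5. To locate the artefact, we will map atan2(S,C) across bright pixels and compare radial averages from strips through and away from the spots.
6. Assuming a stable detector, we will subtract the blank's C and S at each Q, and only then calculate amplitude and phase.

This correction is workable but has no demonstrated advantage over fitting the signal plus a background varying in Q and time, with ΔP constrained by NMR. We will use that fit as a cross-check. Amplitudes should be similar, while time constants may differ somewhat. Fourier smoothing and the assumed ΔP could account for such a gap, so both will be held fixed.

Our conclusion about whether cellulose follows the bulk will rest on the blank-corrected amplitude and phase.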